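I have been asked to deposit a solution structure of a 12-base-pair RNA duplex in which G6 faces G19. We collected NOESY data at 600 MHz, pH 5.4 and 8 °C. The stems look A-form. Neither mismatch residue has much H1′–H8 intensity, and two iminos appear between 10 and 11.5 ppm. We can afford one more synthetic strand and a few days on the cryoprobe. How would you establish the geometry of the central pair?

The routine approach converts NOEs to distances and calls both guanines anti, since a syn contact at 2.5 Å should be about ten times stronger than an anti contact at 3.7 Å. However, opposed guanines often exchange syn and anti roles, and the resulting broadening can erase that contrast. Your iminos cannot settle the matter, because both carbonyl-bonded and exposed iminos can appear upfield in cold, acidic buffer.

1. Adopt an exchanging Hoogsteen pair as your hypothesis. Connect the anti imino to the syn O6 and the anti amino group to the syn N7. The syn imino faces solvent.
2. Reinspect your spectra for broad aromatic lines, smeared NOEs and extra iminos from neighboring pairs. Exclude broadened peaks from distance calibration and restraints. If the flanks are symmetric, the two mismatch iminos represent the syn and anti states, with both residues contributing to each. Unequal flanks may favor one orientation.
3. Order the strand with N1-methylguanosine at position 6. That residue cannot donate an imino bond, but its methyl fits in the syn position, so one orientation is trapped.
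4. Collect an aromatic carbon–proton HSQC. Expect its C8 roughly 4 ppm downfield of helical anti guanines, and confirm that its H1′–H8 NOE approaches cytosine H5–H6 intensity. An unchanged C1′ shift does not rule out syn in RNA.
5. Overlay the two samples' imino spectra. The syn signal should disappear while the anti and stem signals stay nearly still. If many move, the methyl may have created a different structure.
6. Refine each orientation separately. Allow trans α and γ torsions with a C3′-endo sugar at the syn residue, and do not borrow the short C1′–C1′ distance of purine–pyrimidine Hoogsteen pairs.

The trapping evidence covers only a few short duplexes, so let the overlay decide how far you trust your analogue.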